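Five grams of urea per litre can rescue a bacterium from the discard pile. In oxygen-limited fermentors, Corynebacterium glutamicum lacking lactate dehydrogenase grows poorly without urea and looks defective. Add it and growth recovers, possibly because it supplies nitrogen or carbon dioxide.

Now take bacteria from mouse feces. In diluted fecal liquid, they take up almost none of a label for new DNA, probably because that liquid cannot support replication. Mix it equally with rich broth and labeling appears. In both cases, a sparse recipe makes able cells look unable.

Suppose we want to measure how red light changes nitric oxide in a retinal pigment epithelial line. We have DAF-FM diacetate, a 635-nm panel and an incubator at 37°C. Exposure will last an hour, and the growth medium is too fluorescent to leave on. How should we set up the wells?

Whatever replaces that medium becomes our fermentor broth, our fecal liquid. Choose it for clarity alone, and we could declare responsive cells unresponsive.

Here, though, feeding them something is not enough, because the substrate can decide both whether the signal moves and in which direction. Light raises it about 15% with pyruvate, does nothing detectable without fuel, and lowers it about 20% with succinate. That knowledge comes from one line, and the mechanism is open. So use Dulbecco's phosphate-buffered saline with 8 mM sodium pyruvate and 5 µM dye. Pilot any substitute beside pyruvate and no substrate, with foil-covered shams for each.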